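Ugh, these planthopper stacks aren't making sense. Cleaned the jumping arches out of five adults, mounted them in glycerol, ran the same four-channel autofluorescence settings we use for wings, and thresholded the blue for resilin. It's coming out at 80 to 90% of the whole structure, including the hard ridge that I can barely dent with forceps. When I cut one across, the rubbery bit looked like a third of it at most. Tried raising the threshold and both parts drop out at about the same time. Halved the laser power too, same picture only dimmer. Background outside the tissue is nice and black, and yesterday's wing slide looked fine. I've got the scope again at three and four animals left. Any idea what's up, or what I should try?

Blue isn't specific to resilin in these arches. Hard cuticle also fluoresces blue at 405 nm, which probably excites resilin poorly, so no blue threshold will separate them. Halving the power without changing the pattern argues against saturation. Trust your cut for now, and stain the resilin instead.

Before three, check your stacks in all four channels. If the ridge is relatively stronger in green or red, background-subtracted blue divided by the summed channels may give a rough outline.

At three, cut an already mounted arch across and image the cut face in single slices, with a 1 Airy unit pinhole and sequential scanning. A ridge that's still blue rules out blur from neighbouring resilin. Rinse off the glycerol and photograph the pieces under wide-field UV with a DAPI filter, which shows resilin better. It should dim reversibly between pH 9 and pH 3 buffers, allowing 10 to 20 minutes.

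Tonight, rinse and photograph two more of those arches under UV, then stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Keep another unstained, and book tomorrow. Image resilin at 488 nm, collecting 520 to 580 nm, and cuticle at 405 nm, collecting 410 to 465 nm. Cuticle glows more weakly at 488 nm, so use the unstained arch to set the offset. Segment resilin from the dye channel and count the remaining blue as cuticle. The dye isn't chemically specific, so check it against your UV photographs.

If signal fades with depth, dehydrate in ethanol and clear in methyl salicylate, checking that the stain survives. If colour still won't separate them, trace the two parts on serial cross sections. Save the four animals until one method works.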